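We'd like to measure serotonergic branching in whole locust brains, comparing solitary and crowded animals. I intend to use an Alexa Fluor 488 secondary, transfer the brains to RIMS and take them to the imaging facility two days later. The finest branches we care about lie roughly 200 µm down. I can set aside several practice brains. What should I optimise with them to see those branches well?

Use them to choose the mounting solution, since RIMS will take away some of your dye's brightness. Stain them together and record buffer images. Then place half in RIMS and half in OPTIClear, a water-based mixture of 25% 2,2′-thiodiethanol, 20% N-methylglucamine and 32% iohexol, all w/v, taken to pH 7–8 with HCl. Give the latter at least six hours at 37 °C.

Image the brains in their respective solutions at the original settings, when equilibrated and at two days. Compare branch-to-background ratios at the surface and at 200 µm. There is no settled ranking of these media for insect brain, so you need your own readings.

Why would a solution that improves transparency weaken the signal? The cause is iohexol, the iodinated contrast agent that raises its refractive index. It also lowers the fluorescence of xanthene dyes, including yours, however good the staining is. OPTIClear contains less, so the dimming is smaller but still present.

Put the experimental brains in OPTIClear if the deep branches score better at two days. Otherwise, carry on with RIMS.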